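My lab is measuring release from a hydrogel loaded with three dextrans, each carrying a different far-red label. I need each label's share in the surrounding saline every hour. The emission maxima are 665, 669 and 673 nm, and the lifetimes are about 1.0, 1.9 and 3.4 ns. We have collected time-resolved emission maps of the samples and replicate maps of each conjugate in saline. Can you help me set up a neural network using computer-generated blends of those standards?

Yes, and I would build it around the decay rates. A few nanometers of spectral separation is enough to solve artificial blends, yet too fragile to trust in release samples. Ordinary whole-map scaling retains that cue, so a small spectral shift could masquerade as preferential release of one dextran, even with flawless synthetic validation.

Start with background-corrected maps cropped from the decay peak. Match exposures and divide the standards by label concentration to get P_k. Using assorted replicates, calculate M = Σ f_k P_k throughout the composition range.

Only then make the two changes that count. Mask the poorly lit edges of the spectrum, where lifetimes stop being repeatable, and level the other channels using X(λ,t) = M(λ,t)/A(λ), with A being each channel's smoothed peak height in that map. All traces should begin at approximately 1. Train on flattened X, and pass the hourly samples through the same mask and calculation.

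The benefit has not been established broadly. Before plotting release curves, pipette several known ratios, including lopsided ones, and see which scaling recovers the scarce label.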